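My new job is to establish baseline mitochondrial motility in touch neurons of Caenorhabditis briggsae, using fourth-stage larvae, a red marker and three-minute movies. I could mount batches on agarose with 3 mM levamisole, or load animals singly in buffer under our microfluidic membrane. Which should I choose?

One route bathes the working system in an active chemical throughout measurement. Such helpers can rewrite the trait being scored. Congo red, meant to stain bacterial polysaccharide, can inhibit fragile mutants and so make them seem to secrete less.

Levamisole could likewise hand me a drug response that I'd call a species trait. In C. elegans touch neurons, this dose roughly doubles the moving fraction, with or without compression, but cuts anterograde speed by about a quarter. For briggsae, that's only a suspicion.

I'll choose the membrane. Before using pads for convenience, I'll run membrane alone, drug alone and both, starting with 15 animals each and fixed pressure, and examine fraction and speed separately. If both drugged groups depart together from the undrugged one, levamisole stays out of my baseline.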